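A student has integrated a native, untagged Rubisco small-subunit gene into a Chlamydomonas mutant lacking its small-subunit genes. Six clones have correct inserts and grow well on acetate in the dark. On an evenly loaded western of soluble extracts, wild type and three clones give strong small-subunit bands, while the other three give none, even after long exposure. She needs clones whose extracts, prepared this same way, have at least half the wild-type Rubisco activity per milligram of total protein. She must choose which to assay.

Question 1. When is a missing band a poor reason to reject a genetically correct clone?

It is a poor reason when the outcome may require less protein than the blot can detect. Growth can behave this way, because a trace of some proteins meets the cell's whole need. Expression may also differ between the blotted culture and the conditions of the test.

Question 2. Could an undetectable amount meet this student's requirement?

It could not. She needs at least half the wild-type activity in the same kind of extract that she blotted. That activity scales roughly with the amount of assembled enzyme, so she needs something like half the wild-type amount, which would give an obvious band.

Question 3. How should she proceed?

She should take the blot at face value, set aside the three blank clones, and assay the three with strong bands beside wild type and the mutant. She then divides each activity by the total protein assayed and keeps the clones that reach half the wild-type value.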